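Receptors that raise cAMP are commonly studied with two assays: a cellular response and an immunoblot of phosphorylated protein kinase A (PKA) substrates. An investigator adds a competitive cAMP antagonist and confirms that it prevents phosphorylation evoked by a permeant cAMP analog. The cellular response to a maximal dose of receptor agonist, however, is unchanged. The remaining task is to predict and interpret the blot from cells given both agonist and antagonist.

The best starting prediction is a partial loss of the evoked bands. Reserve, the amount of signal that can be lost before an output declines, belongs to each readout separately. A cellular response may be fully driven by one small PKA pool, while the blot adds together many pools with less to spare. Reasoning from function therefore understates inhibition on the blot, and reasoning from the blot overstates loss of function.

To measure the effect, adjust agonist and analog to produce similar phosphorylation. For each, divide the increase over basal with antagonist by the increase without it, and subtract the ratio from one. Complete block of the analog does not guarantee complete block of the receptor.

Then obtain matched agonist curves for cAMP, phosphorylation and function, with and without antagonist. The functional curve may shift severalfold while keeping its maximum, which a single saturating dose conceals.

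Evidence for these magnitudes is largely confined to cultured vascular smooth muscle. Where the curves show little functional reserve, response and blot may fall together.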